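A control that mimics part of a treatment makes the treatment look smaller.

Fly researchers silence neurons with a protein that blocks transmitter release, and compare their branching with that of neurons carrying a disabled version. The disabled protein can itself shift branching slightly, possibly through leftover activity, narrowing the gap.

Psychologists who induce detachment by mirror gazing may show their controls a nature video. Watched alone in dim light, the video also produces detachment. In both fields, the reference group can receive an unintended share of the effect.

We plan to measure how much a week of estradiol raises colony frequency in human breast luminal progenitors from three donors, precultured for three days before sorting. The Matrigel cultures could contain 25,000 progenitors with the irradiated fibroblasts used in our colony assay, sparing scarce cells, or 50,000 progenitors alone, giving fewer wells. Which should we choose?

The first option puts a living support in the reference wells, and whatever it achieves is counted as baseline. Like the video, fibroblasts can move the outcome themselves. They probably mask estradiol, so that a doubling can appear negligible. Choose the second option, but verify it locally, because findings are mixed across labs and density may also contribute.

1. Assay the input's colony frequency, then seed 50,000 progenitors on 50 µL of Matrigel, where they persist without feeders.
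2. Keep everything phenol red-free. Give seven days with 100 µg/mL pituitary extract, then seven without, adding vehicle or 10 nM estradiol.
3. Assay colonies, and suspect background stimulation if vehicle far exceeds input.
4. Test spare gels for PGR, GREB1, H19 and ESR1 at 24 hours of treatment, and optionally day seven. Although PGR usually responds, never discard cultures solely for flat PGR and TFF1.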